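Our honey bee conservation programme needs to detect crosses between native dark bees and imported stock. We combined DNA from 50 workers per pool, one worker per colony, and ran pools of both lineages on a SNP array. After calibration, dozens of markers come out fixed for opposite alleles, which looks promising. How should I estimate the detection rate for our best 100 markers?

An array infers a pool's allele frequency from the relative strength of two signals. A few copies of an allele can disappear into the background, and estimates beyond 0 or 1 get clipped. Some of your fixed differences may therefore be shared polymorphisms. Along with random error, this can raise Fst and make simulated crosses too easy to spot.

Have the workers from a few pools genotyped separately, ideally bees not used for calibration. Holding the comparison lineage constant, see how much higher Fst is from pools, both overall and across the panel.

Use the real frequencies of overlooked alleles to choose a floor, initially 0.025, and replace 0 with that floor and 1 with its complement. In each lineage, replace every frequency f with the first Beta(kf, k(1 − f)) draw that is closer to the other lineage. Begin at k = 200, decreasing it until panel Fst drops by at least the measured excess.

Now simulate crosses, repeating with populations uninvolved in marker choice. The adjusted values are deliberately cautious and supported only by simulation, so test known crosses if possible.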